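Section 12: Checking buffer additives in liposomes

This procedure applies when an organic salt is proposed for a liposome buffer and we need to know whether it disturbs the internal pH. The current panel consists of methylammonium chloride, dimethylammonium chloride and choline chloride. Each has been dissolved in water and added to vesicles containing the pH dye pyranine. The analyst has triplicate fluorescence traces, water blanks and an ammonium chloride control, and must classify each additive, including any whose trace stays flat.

1. Consider what kind of solute you have. Self-associating amphiphiles can appear inactive from water stocks and merit a DMSO retest, although evidence is mixed and a solvent comparison is the way to check. This panel contains only small, freely soluble salts with no substantial hydrophobic portion. They do not form such assemblies, so keep the water stocks.

2. Confirm that ammonium chloride raised the internal pH. Ammonia crosses the bilayer rapidly and takes up a proton inside, so this shows that the vesicles and dye respond.

3. Subtract the matching water blank, because dilution and drift also change the fluorescence.

4. Convert the corrected signal to pH with the calibration for that batch. Compare additives at the same time point and at their intended working concentrations, since the shift depends on both time and dose.

5. Accept a reproducibly flat trace as no detectable pH disturbance under those conditions. The dissolved salt already has free access to the membrane, so repeating the run from DMSO would only introduce another variable.

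6. Record the stock composition and final concentration so that others can repeat the test.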